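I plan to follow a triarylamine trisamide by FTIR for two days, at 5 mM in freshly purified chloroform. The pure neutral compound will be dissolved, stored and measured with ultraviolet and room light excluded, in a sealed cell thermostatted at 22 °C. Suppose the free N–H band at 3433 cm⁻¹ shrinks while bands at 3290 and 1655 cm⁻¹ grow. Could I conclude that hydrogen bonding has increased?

**Best answer:** People will ask about temperature drift changing band intensities, but your thermostat covers that.

You are reading a loss as the amount of one product, which exaggerates it whenever another process draws on the same signal. These compounds do have such a process. Light in chlorinated solvents makes radical cations, and even a few percent deplete the free N–H band disproportionately, probably by associating with neutral molecules.

That requires oxidation, though, and your neutral compound stays in clean solvent in the dark. Solutions at this concentration can be metastable and assemble unaided, and the growing bands you describe are those of ordinary stacks.

So yes, you could. Calculate α = 1 − A/(cℓε) at each time, using the integrated free N–H absorbance, total concentration, path length and absorptivity of the fully dissociated molecule. Report the values and their rise as straightforward estimates of bonding.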